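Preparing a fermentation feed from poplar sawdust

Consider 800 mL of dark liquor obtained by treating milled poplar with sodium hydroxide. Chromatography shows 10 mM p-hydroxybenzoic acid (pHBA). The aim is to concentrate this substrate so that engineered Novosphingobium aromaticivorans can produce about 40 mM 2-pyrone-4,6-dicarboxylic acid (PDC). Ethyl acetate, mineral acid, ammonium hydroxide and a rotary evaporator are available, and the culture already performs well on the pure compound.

Feed quality depends heavily on the cations that accompany the substrate. Extracting at pH 2 and neutralizing the evaporated oil can introduce roughly four ammonium ions per pHBA, apparently because other acids are recovered too. The resulting inhibition outweighs any additional aromatic substrate.

Adjust the liquor to pH 5.5 instead, and extract twice with 800 mL of ethyl acetate. Transfer the pHBA into about twenty successive 200 mL portions of plain water, maintaining at least 500 mL of solvent and following recovery by assay. Reduce the combined water until pHBA is about 75 mM, then neutralize with a recorded amount of ammonium hydroxide.

Calculate R = moles of ammonium ÷ moles of pHBA. A good preparation lies near 1. Repurify or dilute one that lies well above it, keeping R × pHBA concentration plus ammonium from pH control under roughly 100 mM.

Formulate at 45 mM pHBA and 50 mM glucose, and feed gradually so that unconverted pHBA stays below 20 mM. These limits are provisional and specific to the organism, so confirm nearly equimolar PDC formation without protocatechuate buildup.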